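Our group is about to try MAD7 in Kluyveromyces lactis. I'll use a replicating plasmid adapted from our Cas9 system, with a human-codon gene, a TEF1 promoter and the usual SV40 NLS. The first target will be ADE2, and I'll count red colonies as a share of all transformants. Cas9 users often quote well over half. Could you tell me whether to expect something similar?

Don't count on it. In Komagataella phaffii, human-codon MAD7 on an episomal HTX1 vector barely disrupts GUT1 with SV40, though Cas9 works well. The NLS from that host's Set7 protein raises editing to between about a fifth and nine-tenths of colonies, depending on codon optimization. Whether this carries over to K. lactis needs checking. Copy exactly a human-codon sequence that works with Set7, or try several, and build C-terminal Set7 and SV40 versions. Transform them in parallel with one ADE2 guide, score about 40 random colonies each, and keep the better tag.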